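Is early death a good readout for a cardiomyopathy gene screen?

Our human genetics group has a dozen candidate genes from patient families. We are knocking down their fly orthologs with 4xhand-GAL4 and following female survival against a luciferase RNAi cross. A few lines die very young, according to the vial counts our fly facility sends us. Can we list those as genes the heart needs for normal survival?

Ask the facility to inspect the wings first. The hand gene is also active in wing hearts, and knockdown with this driver can leave wings blistered or torn, probably causing flies to get stuck. Normal-winged luciferase controls cannot account for that.

For any line with damage, collect new females on their eclosion day and record wing condition without discarding any. That day, cut both wings near the hinge from all knockdowns and controls, using equally brief CO₂. Follow at least three independent cohorts of about 30 per genotype, up to ten per vial at 25 °C, scoring and transferring every three days. Report the wingless control Kaplan–Meier median minus the wingless knockdown median. Then confirm hits with tinC-GAL4, which spares the wings, and with heart imaging, since other tissues could still contribute.

For Stim or Orai, wings can more than double the apparent loss. That estimate is thinly supported and may not hold for females or your genes, so keep winged groups alongside and compare deficits. Lines with normal wings probably need no clipping.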